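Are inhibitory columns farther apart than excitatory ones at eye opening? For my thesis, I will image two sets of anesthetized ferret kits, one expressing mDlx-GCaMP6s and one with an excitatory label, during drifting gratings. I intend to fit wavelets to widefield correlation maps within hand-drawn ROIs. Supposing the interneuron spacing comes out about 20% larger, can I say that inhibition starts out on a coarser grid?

That difference would not be enough. At this age you should expect evoked interneuron maps to fit about a fifth wider than excitatory maps, yet close to what the same ROIs give with no pattern inside them. A uniform map yields around 0.9 mm, probably because the wavelet fits the ROI itself. Real spacings are around 0.8 mm, so nothing about the number looks wrong.

I would proceed in this order:

1. View the maps after a generous filter, say 0.05–3.2 mm, as narrow ones can add false repeats. Check for recurring patches and a clearly nonlinear plot of correlation versus distance. Widespread correlation gives an almost linear drop.
2. Get one wavelength per kit by averaging the best Morlet fits over a seed grid. Use k = 7 and 24 orientations, searching 0.5–1 mm every 0.005 mm.
3. Above all, give each kit its own null by setting its whole ROI to a constant correlation and repeating that fit. Should your code subtract the mean and thereby erase the null, start by trying a smooth, nonperiodic decay with matched noise.
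4. Apply a paired test across kits to the real and null values. Show both in your thesis, along with the confidence interval of their difference.
5. Crop clearly modular maps with the interneuron ROIs. A spacing that survives tells you those ROIs could reveal equally strong columns.

Avoid turning a match into a claim that inhibitory columns are absent. They might really be 0.9 mm apart or be masked by widespread responses, and spontaneous activity can still be modular. Two-photon recordings can independently indicate widespread coactivation, through high correlations in both near pairs (under 100 µm) and distant ones (300–400 µm). Remember too that your groups differ in animals, constructs and ROIs.

Unless both groups are patchy and depart from their nulls, drop the coarser-grid claim and state which spacing could not be established.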